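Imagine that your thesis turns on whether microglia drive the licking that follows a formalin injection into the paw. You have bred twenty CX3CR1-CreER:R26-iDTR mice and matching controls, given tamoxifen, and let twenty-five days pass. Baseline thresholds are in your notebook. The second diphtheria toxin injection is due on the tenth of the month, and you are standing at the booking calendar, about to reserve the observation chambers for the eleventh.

Reserve the thirteenth, three days after that last injection, and give the formalin on that day too.

Why pass up peak depletion? You waited those weeks to spare peripheral cells, and for blood monocytes and paw skin macrophages it worked. The macrophages living in the dorsal root ganglia, however, still die. They can promote pain themselves, so on the eleventh you would probably be crediting microglia with the work of two populations. Fortunately, the ganglia refill first. They are depleted on day 2 and back to normal numbers on day 3, while the cord stays largely empty of microglia through day 4.

Those dates belong to a particular regimen. You give tamoxifen intraperitoneally four times at 150 mg/kg, wait at least three weeks, and give toxin twice at 50 µg/kg, with 48 hours between doses of each. The evidence is slim, so rehearse it in spare mice first. Take about six before toxin and six on each of days 2, 3 and 4. Count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Divide by control densities. You want the first day when ganglia and skin are close to one and the cord is still low.

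On test day, make sure that rotarod performance and uninflamed touch and heat thresholds match your toxin-treated controls. Afterwards, stain all three tissues from the very mice you watched. Can you skip that if phase two shrinks and phase one survives? You cannot, because removing macrophages with clodronate can do the same thing.

Finally, keep your claim modest. Brain microglia were ablated too, and new macrophages may behave differently. Using this timing for von Frey testing is an extrapolation, and a model lasting several days outruns the window and needs a complementary method.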